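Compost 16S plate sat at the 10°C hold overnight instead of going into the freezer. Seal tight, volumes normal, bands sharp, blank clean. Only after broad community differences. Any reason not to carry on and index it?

No, carry on and index it. Finished PCR products are stable overnight at 10°C, and this won't compromise a comparison of broad community differences. Normal volumes, sharp bands and a clean blank are just what you want to see.

Spin the plate before unsealing so condensation doesn't carry between wells, then do your usual cleanup and indexing, taking the blank through too. Freeze the leftover first-round product at -20°C in case any wells need repeating.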